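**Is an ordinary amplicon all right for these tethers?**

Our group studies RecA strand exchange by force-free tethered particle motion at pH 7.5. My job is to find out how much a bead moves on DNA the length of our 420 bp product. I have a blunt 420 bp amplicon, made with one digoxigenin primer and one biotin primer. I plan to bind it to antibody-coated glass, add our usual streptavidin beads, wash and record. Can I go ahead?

Yes, use it as it is. Blunt ends cause trouble in these assays when a RecA filament has to invade a short, anchored duplex. That rarely succeeds at pH 7.5, which is why exchange targets are given 35–40 single-stranded nucleotides at either end. Your molecule already carries both attachment labels, so its tether forms by biotin binding to streptavidin and no invasion is needed. A complete duplex is also the right model for the finished product.

Apply the DNA sparsely so that most beads attach to one molecule, block the surface and rinse away free beads. Match the buffer, temperature, exposure time and analysis window to those used for scoring products after washing. Correct for drift using beads stuck to the glass, and exclude immobile beads and lopsided position clouds, which often indicate double tethers.

Then calculate the root-mean-square excursion of each remaining bead and plot the distribution. Its center and spread define the range your group should accept as full-duplex motion. A chamber without DNA will show how much nonspecific sticking you have.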